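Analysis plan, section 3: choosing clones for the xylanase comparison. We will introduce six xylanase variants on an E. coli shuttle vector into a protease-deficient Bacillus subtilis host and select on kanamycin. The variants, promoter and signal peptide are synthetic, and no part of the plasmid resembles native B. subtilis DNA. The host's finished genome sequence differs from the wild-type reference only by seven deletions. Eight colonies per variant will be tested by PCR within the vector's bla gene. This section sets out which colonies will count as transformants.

Colonies will count as transformants if they regrow on kanamycin and give the expected bla product.

That rule would be unsafe in a host that had kept E. coli vector DNA from an earlier plasmid integration. WB800N, for example, carries bla, the ColE1 origin and much of tetA in its chromosome. It gives a bla band without being transformed, and a shuttle vector sharing those sequences may recombine into its chromosome, leaving resistant cells with no free plasmid. Such a host calls for different primers and a miniprep check before banking.

Our host's genome differs from the wild type only by deletions, so it contains no leftover vector. Since the plasmid also lacks native sequence, the two share no substantial DNA. Selection plus PCR is therefore adequate, and we will not schedule plasmid recovery from each clone.

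Each PCR run will include purified plasmid, water and untransformed cells as routine controls, and will be accepted when only the plasmid control amplifies. We will bank the first three qualifying colonies of each variant and take them into the xylanase assay.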